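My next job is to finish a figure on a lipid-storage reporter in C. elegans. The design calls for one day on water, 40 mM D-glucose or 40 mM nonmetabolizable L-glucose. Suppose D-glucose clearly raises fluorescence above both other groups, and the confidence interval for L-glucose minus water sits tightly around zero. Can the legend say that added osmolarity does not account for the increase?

L-glucose misleads when it produces a response that someone then assumes is osmotic. The ins-1 insulin-like reporter in worm BAG neurons is such a case, since it falls after a day on 40 mM of either glucose but not on equimolar sorbitol. Here, though, L-glucose clearly matches water. It adds as much osmolarity as D-glucose and leaves my reporter where it was, so it is an adequate control for this readout and dose. I will keep the three groups and write that added osmolarity does not explain the increase.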